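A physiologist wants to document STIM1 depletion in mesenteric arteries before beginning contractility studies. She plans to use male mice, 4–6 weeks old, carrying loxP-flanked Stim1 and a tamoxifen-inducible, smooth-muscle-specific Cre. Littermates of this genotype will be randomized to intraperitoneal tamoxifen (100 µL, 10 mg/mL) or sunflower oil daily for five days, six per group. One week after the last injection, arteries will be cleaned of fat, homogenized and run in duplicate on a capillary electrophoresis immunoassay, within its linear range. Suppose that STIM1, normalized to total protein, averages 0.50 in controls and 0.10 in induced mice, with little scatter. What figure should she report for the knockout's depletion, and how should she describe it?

She should report an 80% reduction in STIM1 protein, calculated as (0.50 − 0.10)/0.50. A suitable description is: “One week after the last tamoxifen injection, STIM1 normalized to total protein was 80% lower in mesenteric arteries from inducible smooth-muscle-specific Stim1 knockout mice than in oil-treated littermates.” She should give the group means and a confidence interval, averaging the duplicates so that n is six mice per group.

The ratio can be taken at face value because the assay was within its linear range, loading was normalized, and the animals were randomized littermates of one genotype.

Only the induced mice received tamoxifen, so one might ask whether the drug or active Cre lowered STIM1 independently of deletion. To change the interpretation, a short, standard course would have to suppress the protein severalfold a week after dosing ended. There is no good reason to expect that, whereas excising the gene predicts exactly this loss. Even an incidental 10% shift in baseline would leave the depletion attributable to deletion at about 78–82%.

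The figure applies to the whole artery. Endothelial and adventitial cells keep their Stim1 gene and probably supply some of the remaining 20%, along with any unrecombined myocytes or protein not yet degraded. Depletion within smooth muscle is therefore likely to be at least this great, and she has the evidence she needs to begin the contractility studies.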